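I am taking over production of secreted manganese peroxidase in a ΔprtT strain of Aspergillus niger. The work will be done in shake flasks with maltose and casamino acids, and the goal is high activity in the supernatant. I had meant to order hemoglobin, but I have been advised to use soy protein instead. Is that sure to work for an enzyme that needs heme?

With no supplement, I should expect only a small fraction of the attainable activity. Hemoglobin raises it many-fold, but relying on it would mean paying much more and perhaps chasing a heme shortage I have never demonstrated.

Does soy work? Yes, in the ΔprtT strain where this is established, with this enzyme and medium, it does at least as well as hemoglobin. So does skim milk, and neither supplies heme. Nobody has shown whether the protein occupies leftover proteases or acts as slow food, but the recipe is the same either way. Is it guaranteed in my strain? No, because results vary from lab to lab. One round of flasks will tell me.

First, I will autoclave a 50 g/L soy stock at 121 °C for 15 minutes and use it at 5 g/L. Milk would be prepared the same way and used at 7.5 g/L.

Second, I will sterilize hemoglobin through a 0.2 μm filter. Autoclaving would cut the resulting activity by more than half and flatter the soy.

Third, I will grow triplicates with nothing added, 2.5 g/L hemoglobin, soy, 500 mg/L fresh unautoclaved hemin, and soy plus hemin. I will not use albumin as my protein control, because it reaches only about half of hemoglobin's level and makes heme look necessary.

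Fourth, I will grow the untransformed host in all five media, assay everything on days two and four, and subtract the matching host readings. Hemoglobin and hemin can give a peroxidase-like signal of their own.

Then I choose. If nothing raises activity, I look at expression and secretion. If soy falls short of hemoglobin's gain, I take whichever supplement does best. If soy equals or exceeds it, I use soy and include hemin only if the combination is better still.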